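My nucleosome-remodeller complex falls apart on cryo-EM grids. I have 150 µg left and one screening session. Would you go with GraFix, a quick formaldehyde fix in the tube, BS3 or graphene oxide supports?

GraFix would be my choice. It has a good record with nucleosome-remodeller complexes, and it separates aggregates and free nucleosomes while it fixes. Recovery can be poor, so commit about 90 µg, use 30 µg for an in-tube backup and keep the rest in reserve.

Use a roughly 4 mL gradient of 10 to 30% glycerol with 0 to 0.1% EM-grade glutaraldehyde, in 20 mM HEPES pH 7.5 and about 50 mM KCl, with no Tris. Around 35,000 rpm for 14 to 16 hours at 4 °C in an SW60 is a starting point, but shorten that for a megadalton remodeller. If it suits the state you want, assemble with ADP and beryllium fluoride, which often stabilises the motor on the DNA. Quench the fractions with 50 mM Tris and choose them by native gel and negative stain. Dialyse out the glycerol, which ruins contrast, and concentrate towards 0.5 to 1 mg/mL.

For the backup, treat about 1 µM complex with 0.05 to 0.1% glutaraldehyde for ten minutes on ice, then quench, desalt and spin. Make this your main route if nobody nearby runs gradients routinely. BS3, at about 1 mM for an hour or two on ice, is the alternative if glutaraldehyde causes aggregation. Formaldehyde comes last for me because its links are short and reversible, although it can capture protein-DNA contacts. If you try it, start at 0.1% for 10 to 20 minutes, since the 1% used on cells can quickly aggregate or disrupt purified assemblies, at least in concentrated samples.

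Graphene oxide is most useful if your yield is low, since it works at around 0.05 to 0.1 mg/mL and helps keep particles away from the air-water interface. Coverage is variable and it can bias orientations, so use it on a couple of grids with fixed material.

Before the session, confirm by negative stain or mass photometry that the complex is intact. Then freeze about eight grids across both preparations and screen GraFix on holey grids first. If you have recovered enough, ask to keep the best grid for collection, as you may struggle to repeat it.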